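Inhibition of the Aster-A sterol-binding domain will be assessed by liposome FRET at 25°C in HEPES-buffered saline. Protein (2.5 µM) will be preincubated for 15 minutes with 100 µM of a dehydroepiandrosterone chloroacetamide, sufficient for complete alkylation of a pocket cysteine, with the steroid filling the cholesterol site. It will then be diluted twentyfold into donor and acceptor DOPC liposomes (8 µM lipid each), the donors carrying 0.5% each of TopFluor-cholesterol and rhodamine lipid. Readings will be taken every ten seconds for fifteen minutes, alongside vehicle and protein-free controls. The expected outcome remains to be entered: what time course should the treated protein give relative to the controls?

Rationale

The signal depends on TopFluor-cholesterol leaving the rhodamine-containing donors, which relieves quenching of TopFluor and lowers sensitized rhodamine emission. After dilution, the assay contains 125 nM protein, 40 nM fluorescent sterol and 16 µM total lipid, together with nearly 5 µM unreacted inhibitor. The forecast turns on whether the block persists and whether anything else can separate the two dyes.

Twentyfold dilution could release a reversible ligand and restore activity during the recording. Here, however, alkylation is complete, and the resulting thioether is stable in neutral buffer at 25°C. Because the tethered steroid fills the single cavity used to carry sterol through water, the treated domain can neither shuttle the probe nor extract it in an initial burst, despite being in threefold excess.

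Carried-over inhibitor deserves attention because its concentration is almost a third of the lipid's. Yet dehydroepiandrosterone lacks cholesterol's hydrocarbon tail, and the bilayers occupy only about one hundred-thousandth of the sample volume. Even a partition coefficient of several thousand would leave most of the compound in water and only around one mole percent in the membranes. That is unlikely to make fluid DOPC vesicles fuse or shed sterol appreciably faster. The compound also has no visible chromophore to interfere with either dye.

Transfer that bypasses the pocket is the remaining possibility. Dilute DOPC liposomes fuse negligibly, the rhodamine lipid stays anchored, and an isolated sterol-binding domain offers no evident means of merging neutral bilayers. Some spontaneous sterol exchange may occur over fifteen minutes, but it should be slow and will appear equally in the protein-free control.

The expected outcome can therefore be entered with high confidence. Treated protein should give a nearly flat or slowly drifting trace, on or close to the protein-free control, with no early burst and no later recovery. Vehicle-treated protein should show a clearly faster loss of FRET, bending toward a plateau as the sterol distributes between the two liposome populations.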